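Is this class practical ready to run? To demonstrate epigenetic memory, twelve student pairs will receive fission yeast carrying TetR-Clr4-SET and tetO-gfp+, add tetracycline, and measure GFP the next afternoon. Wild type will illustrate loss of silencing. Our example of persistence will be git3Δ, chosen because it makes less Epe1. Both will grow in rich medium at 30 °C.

Best answer: Not yet. Your positive control is inferred from a pathway, and an upstream mutation can have effects that removing its target doesn't. If one of them spoils the initial state, there is less to preserve. Students could see bright git3Δ cells and decide that lowering Epe1 erases memory.

Although git3Δ increases silencing at a native boundary, it weakens this reporter's silencing before tetracycline is ever added, as does low glucose. The cause isn't known, and having students divide by the starting off fraction won't make the strains comparable.

Use epe1Δ, which starts silenced and remains mostly off at 24 hours. Include untreated samples, gated at the 99th percentile of GFP-negative cells. If you keep git3Δ, inspect its untreated histogram beforehand, and present any shift as an initial silencing defect that leaves the memory question unanswered.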